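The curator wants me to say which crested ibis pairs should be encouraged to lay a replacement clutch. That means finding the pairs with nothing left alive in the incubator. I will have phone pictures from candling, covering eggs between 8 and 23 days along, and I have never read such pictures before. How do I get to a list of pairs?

A list based on missing veins could write off healthy clutches, since ibis vessels show mainly on Days 13–20. I need the air-cell edge at the blunt end. A crisp edge strongly favors life. It develops over Days 7–12, so fuzziness points to death or infertility only in my older eggs. I'll weigh it with vessels and the pointed-end shadow, where even darkness and a clear outline favor life. Young, unclear clutches will wait. A pair goes on my list only when all its eggs are past Day 12, look lost on the combined signs and show no growth at another candling.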